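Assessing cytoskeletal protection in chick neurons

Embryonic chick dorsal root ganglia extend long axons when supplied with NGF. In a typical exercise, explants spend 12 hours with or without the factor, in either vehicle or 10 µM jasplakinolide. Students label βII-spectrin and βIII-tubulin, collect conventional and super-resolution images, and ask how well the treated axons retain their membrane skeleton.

Quantify coverage and order separately. Trace distal axons using tubulin, since proximal regions may lack clear periodicity even in health. Coverage is spectrin-positive length divided by traced length. Order is the autocorrelation peak near 190 nm minus the trough near 95 nm.

In mouse sensory axons, deprivation lowers order alone, while 10 µM jasplakinolide largely maintains order but leaves patches without spectrin. Scoring only labeled stretches therefore exaggerates protection, and pooling empty ones mistakes absence for disorder. These expectations rest on one culture system, so verify them in the chick controls.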